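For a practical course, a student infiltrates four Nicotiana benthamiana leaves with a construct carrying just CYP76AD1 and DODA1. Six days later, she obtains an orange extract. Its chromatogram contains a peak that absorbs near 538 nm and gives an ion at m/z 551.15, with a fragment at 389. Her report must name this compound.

1. Which compound is most likely?

Gomphrenin I is the leading candidate, although evidence is sparse. With no glucosyltransferase supplied, a leaf enzyme probably glucosylates betanidin at position 6 instead of betanin's position 5.

2. Why can't her measurements settle it?

Both isomers have that mass, lose glucose to give that fragment, and absorb near that wavelength.

3. What should she do next?

She should resolve gomphrenin I and betanin standards on a C18 column and match her peak's retention time. When each is spiked separately, the correct one should enlarge the peak without splitting it.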